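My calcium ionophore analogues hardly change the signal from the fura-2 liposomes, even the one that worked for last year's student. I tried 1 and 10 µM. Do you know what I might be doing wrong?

Since the previously active compound also fails, I'd suspect the assay first. Add 1 µM ionomycin with about 1 mM external calcium, then lyse with Triton.

1. If neither changes the 340/380 ratio, add excess EGTA at steady pH. A fall suggests the dye was already saturated, so remake the liposomes in calcium-free buffer with about 50 µM EGTA and remove external dye by gel filtration. No change suggests missing free calcium or a dye problem. You need fura-2 salt, as the AM ester won't respond.
2. If only Triton works, check that the pH is around 7.4 and the lipid is fluid.
3. If ionomycin works, make fresh DMSO stocks and inject while stirring. Match last year's lipid concentration, and try adding CCCP, since neutral carriers need charge compensation.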